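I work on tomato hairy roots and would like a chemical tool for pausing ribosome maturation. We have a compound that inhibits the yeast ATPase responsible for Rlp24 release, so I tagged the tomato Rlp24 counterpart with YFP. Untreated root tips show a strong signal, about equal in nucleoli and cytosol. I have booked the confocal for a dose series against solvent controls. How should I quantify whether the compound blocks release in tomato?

Change the reporter before running the series. Your cytosol already rivals the nucleolus, and its fluorescence includes both free and particle-bound protein. More retention need not mean more light. In Arabidopsis, the equivalent fusion actually dims in the cytosol when release is blocked, so an effective compound could look inactive.

Put YFP on the N terminus of the tomato NOG1-1 counterpart. In yeast, Nog1 cannot leave until Rlp24 has gone, so inhibition should strand this normally nucleolar protein in the cytosol. Plant evidence is slim and comes from Arabidopsis, so check that untreated tomato cytosol is nearly dark. Test shuttling by nuclear retention with leptomycin B, starting from the Arabidopsis dose of 10 µg/mL.

Next, image treated and solvent-only roots with identical settings at several times, because a drug may act faster than a knockout. Calculate mean cytosolic intensity minus background, and look for increases beyond the spread among control roots. Do not rely on a cytosol-to-nucleus ratio alone, since nuclear loss also raises it.

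Finally, confirm an active dose by mass spectrometry of cytosolic 60S fractions, normalized to total signal. The RPL24C, NOG1-1 and BUD20 counterparts should all be enriched.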